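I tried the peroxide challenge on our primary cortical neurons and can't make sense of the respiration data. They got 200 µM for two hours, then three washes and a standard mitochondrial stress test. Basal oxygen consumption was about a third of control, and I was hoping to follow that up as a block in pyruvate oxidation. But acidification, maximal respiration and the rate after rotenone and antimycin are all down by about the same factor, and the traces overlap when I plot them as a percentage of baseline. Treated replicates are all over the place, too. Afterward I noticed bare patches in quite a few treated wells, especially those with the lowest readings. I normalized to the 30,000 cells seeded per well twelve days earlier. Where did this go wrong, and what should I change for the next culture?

You most likely lost neurons from the treated wells, and normalizing to the number seeded made that look like respiratory inhibition. Everything fell by the same factor, including nonmitochondrial oxygen consumption, and the lowest readings came from wells with bare patches. A block in pyruvate oxidation would usually hit maximal respiration disproportionately and maintain or raise acidification. The overlapping traces suggest the remaining cells respire fairly normally.

The main cause is probably the dose, since 200 µM for two hours is often lethal to cortical neurons. Three washes would then strip off the damaged network, adding scatter. If you still have the plate, stain the nuclei and plot the rates against cell count. Treated and control wells falling on one line would confirm cell loss.

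For the next culture, first try 0, 5, 10, 25, 50 and 100 µM for 30 minutes, using freshly diluted peroxide. Keep the density and medium constant, because pyruvate and the antioxidants in standard B-27 consume peroxide. Image before treatment, before washing and after washing to separate toxicity from handling losses. Choose the highest dose that leaves attachment and viability within about 10% of control for the full length of the assay.

End the exposure with catalase, then use gentle partial medium exchanges that never uncover the cells, treating controls identically. If controls also lift, improve the coating with poly-D-lysine plus laminin. Normalize to live cells counted in each well with Hoechst and propidium iodide, checking viability in parallel wells spared the stress test drugs. Aim for five or six wells per condition in three independent cultures.

If a deficit survives those changes, compare pyruvate plus malate with glutamate plus malate in permeabilized neurons given ADP. A selective loss with pyruvate would justify pursuing PDH or the pyruvate carrier. If respiration only ever falls alongside cell number, this challenge is simply measuring toxicity.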